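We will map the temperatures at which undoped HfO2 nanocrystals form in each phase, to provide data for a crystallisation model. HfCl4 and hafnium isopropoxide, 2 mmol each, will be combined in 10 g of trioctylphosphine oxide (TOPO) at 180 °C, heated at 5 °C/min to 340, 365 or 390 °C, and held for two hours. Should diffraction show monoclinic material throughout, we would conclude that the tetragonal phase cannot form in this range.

The three treatments are identical until the first of them reaches its set point. If an outcome is determined during a stage that all samples share, varying a later stage can appear to have no effect, and the result gets assigned to conditions that did not produce it.

Here the shared stage is the climb through 200–340 °C, during which nucleation and one-directional growth probably begin. Stopping that ramp at 340 °C gives monoclinic rods, and I suspect the hotter samples would inherit the same structure. A uniformly monoclinic series would therefore describe this heating schedule only. The proposed conclusion would be false, and the model would be fitted to temperatures at which the crystals probably did not originate.

Undoped tetragonal dots do form at 340–390 °C when the premixed solid precursors are dropped into TOPO that is already there. The applicants should bring the degassed solvent alone to each target, then add the glovebox-mixed powders in one portion with vigorous stirring, an argon counterflow, a shield and hood venting. They should keep the holds equal, retain one ramped 340 °C batch for comparison, and add low-dose TEM sizing. With hot addition, they can expect the tetragonal phase at both ends of the range, with slightly smaller particles at 390 °C.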